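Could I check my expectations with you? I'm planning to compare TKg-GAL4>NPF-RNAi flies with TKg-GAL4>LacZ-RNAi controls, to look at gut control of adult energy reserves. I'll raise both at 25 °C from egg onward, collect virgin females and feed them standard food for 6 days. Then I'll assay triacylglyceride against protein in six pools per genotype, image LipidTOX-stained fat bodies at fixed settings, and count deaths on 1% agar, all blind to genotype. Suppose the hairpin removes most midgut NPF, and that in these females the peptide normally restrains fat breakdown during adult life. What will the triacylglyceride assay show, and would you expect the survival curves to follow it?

If NPF restrains fat breakdown, removing most of it should let stores drain faster during the six feeding days. The flies might compensate by eating more, but they would need to replace all the extra loss to erase the difference, and a persistent shift towards mobilisation makes that unlikely.

Your control shares the driver, hairpin expression, temperature, sex, mating status and age, so those effects should largely cancel. Developmental history does not automatically cancel, because the driver can act before adulthood. An earlier NPF deficit could change body size or the fat carried through metamorphosis. To overturn your expectation, though, it would have to leave a surplus large enough to outlast six days of excess breakdown. By then, the larval fat cells have largely disappeared and stores mainly reflect adult feeding and metabolism. Given the adult role you are assuming, development is more likely to adjust the size of the effect than its direction. You would need adult-restricted knockdown, for example with temperature-sensitive GAL80, only to claim that the whole effect arises in adults.

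The protein denominator also cancels only if it is similar between genotypes. Differences in body or ovary size could shift it, but protein would have to fall proportionally as much as fat to hide the loss. That is unlikely, and your protein-per-fly values will show it directly. LipidTOX also provides a comparison that does not use this denominator.

I would expect lower triacylglyceride per unit protein in the NPF knockdown, with smaller or fewer lipid droplets and less LipidTOX signal in the fat body. The survival curves should follow: knockdown females should die earlier on agar, with a lower median survival, because they begin with less fuel and have a weaker brake on spending it. The percentage changes in fat and survival need not match.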